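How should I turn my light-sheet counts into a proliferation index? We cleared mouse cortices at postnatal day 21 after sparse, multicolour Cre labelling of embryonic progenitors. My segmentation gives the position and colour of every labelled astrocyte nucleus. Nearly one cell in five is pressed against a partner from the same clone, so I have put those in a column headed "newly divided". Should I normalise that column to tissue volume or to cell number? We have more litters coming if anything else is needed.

The detail that matters is day 21. Cortical astrocytes have almost finished dividing by then, so neither denominator will turn that column into a proliferation index.

Roughly 20% of labelled astrocytes sit in such doublets on days 4, 7 and 21 alike. Young sisters are produced quickly and move apart quickly. Later ones are produced rarely but move little, and many seem to remain neighbours. Calling them all newly divided would greatly inflate late proliferation, whichever microscope you use.

Rename the column "cells in doublets", include sisters whose centres are less than one mean nuclear diameter apart, and report it as a percentage of labelled astrocytes per mouse. That diameter is normally around 6 µm, but measure your own because clearing changes tissue size.

For proliferation, give the next litters EdU or stain sections for Ki67, then calculate 100 × positive labelled astrocytes / labelled astrocytes scored. Stalling has only been inferred from fixed tissue, so to check it, compare distances between EdU-positive sisters after 24-hour and 48-hour delays on days 4 and 7.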